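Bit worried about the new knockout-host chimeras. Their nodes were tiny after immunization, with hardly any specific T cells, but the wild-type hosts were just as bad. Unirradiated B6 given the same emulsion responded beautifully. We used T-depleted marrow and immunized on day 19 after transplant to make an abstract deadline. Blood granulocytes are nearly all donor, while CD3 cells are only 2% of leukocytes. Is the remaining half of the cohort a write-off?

No, the remaining mice are probably fine, assuming they haven't been immunized yet. Day 19 was simply too early. Granulocytes recover within two to three weeks, but T-depleted marrow has to produce new T cells through the thymus. These only begin to emerge at around three to four weeks, and need eight or more to build a useful repertoire. Donor granulocytes with 2% CD3 cells fit a successful graft at this stage, and your B6 controls show that the emulsion worked.

Leave the rest until eight weeks after transplant, then bleed them alongside an unirradiated B6. Stain for CD3, CD4, CD8, CD19 and your congenic markers, with counting beads. Check chimerism within the T cell gate, because radioresistant host T cells can persist even when granulocytes are entirely donor. You want mostly donor T cells, counts approaching the control's, and a clear naive population that is CD44 low and CD62L high. Recovery should also be comparable between genotypes, or a reconstitution difference could masquerade as a priming defect.

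If that looks good, immunize at 10 to 12 weeks with freshly made emulsion, again including unirradiated controls. If T cells are low but rising, allow another two to four weeks. I'd only worry if they remain at a few percent at 12 weeks, at which point I'd examine thymic cellularity and donor thymocyte subsets in a mouse or two. If the remaining half has already been immunized, let them recover and use an unrelated antigen at another site, bearing in mind the earlier adjuvant exposure.

For the abstract, you can report donor myeloid engraftment and say that functional studies are under way. Don't describe the day 19 result as showing no genotype difference, since neither group was equipped to respond. Transferring congenically marked TCR transgenic cells could give you an earlier readout, but lymphopenia would complicate it, and I'd save these mice for the experiment you planned.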